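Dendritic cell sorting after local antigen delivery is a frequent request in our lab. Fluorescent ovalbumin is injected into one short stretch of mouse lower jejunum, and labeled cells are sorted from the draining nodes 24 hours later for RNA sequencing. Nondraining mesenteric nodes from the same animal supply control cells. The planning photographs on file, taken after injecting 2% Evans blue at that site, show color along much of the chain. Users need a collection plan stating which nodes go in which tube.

The photographs were made with 2% Evans blue, which spreads along the gut and nodes and exaggerates a segment's drainage. Tubes assigned from them could mix draining and control tissue.

1. Remap the site in separate mice with Chinese calligraphy ink, such as AMI, which remains local and enters the node within seconds. Chicago blue at 2% also spreads, while India ink and graphite fail to drain visibly.
2. Check the ink in the ileum beforehand, since support for it is qualitative and brand-specific. A tight deposit should yield a dark lymphatic and node within one minute.
3. Place 10 µl under the jejunal serosa with a 29G needle and film the outflow. Expect the third and fourth small-intestinal nodes, counting from the proximal end.
4. Give antigen at that site in fresh mice and analyze every node individually by flow cytometry at 24 hours. Labeled dendritic cells should appear only in mapped nodes.
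5. Assign those nodes to draining tubes and unlabeled nodes to control tubes. Avoid pooling the chain, which can weaken the signal up to about fourfold.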